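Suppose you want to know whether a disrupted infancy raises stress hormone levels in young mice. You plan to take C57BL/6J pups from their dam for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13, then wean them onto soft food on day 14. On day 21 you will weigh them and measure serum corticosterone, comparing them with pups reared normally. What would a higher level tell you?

You can't answer until you tell me what the soft food is. Give these pups only recovery gel, and by day 21 they will be underweight with raised corticosterone. Give them moistened complete chow, and both measures will sit near those of the dam-reared pups. The separation schedule is identical, yet you would write two different papers.

So the food is part of your treatment, and you choose it for your purpose. For normal growth, use moistened chow such as PicoLab 5058 and expect little or no hormone rise. For high corticosterone, use DietGel Recovery alone, set humane endpoints for underweight pups, and call the rise diet-dependent. Either way, report the product, formulation, amount, feeding window and any chow access, so that others can match them. And never use a difference obtained on gel to size an experiment on chow.

Now, your question was about separation, and whether that contributes to the rise at all is unsettled. Add a group that is never separated but is weaned on day 14 onto the same food, and credit separation only with the difference between those two early-weaned groups.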